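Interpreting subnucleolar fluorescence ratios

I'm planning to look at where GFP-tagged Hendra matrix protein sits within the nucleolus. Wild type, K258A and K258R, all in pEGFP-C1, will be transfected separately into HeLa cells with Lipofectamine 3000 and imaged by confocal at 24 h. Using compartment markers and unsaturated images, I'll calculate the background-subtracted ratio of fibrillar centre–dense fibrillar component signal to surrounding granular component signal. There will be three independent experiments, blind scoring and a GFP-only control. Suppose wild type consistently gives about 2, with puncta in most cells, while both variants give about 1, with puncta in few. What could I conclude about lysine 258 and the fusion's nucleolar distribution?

The natural reading is that lysine 258 is needed for the fusion to concentrate in the fibrillar centre–dense fibrillar component. Because arginine keeps the positive charge yet also fails, charge alone at that position is insufficient.

Unequal expression could mislead you if both variants were so abundant that they swamped the binding sites, or so scarce that puncta could not form or be seen. But your ratio compares regions within one nucleolus, so overall brightness cancels. The constructs also share a vector and promoter, and transient transfection gives each a wide range of expression, across which wild type forms puncta in most cells. Both substitutions would have to move nearly the whole population outside that range in all three experiments, which is unlikely.

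You can conclude that K258 is required for normal enrichment of the fusion in this compartment, and that either substitution leaves it about evenly distributed between the two regions. Modification of the lysine, such as ubiquitination, is a plausible mechanism, though these images would not establish it.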